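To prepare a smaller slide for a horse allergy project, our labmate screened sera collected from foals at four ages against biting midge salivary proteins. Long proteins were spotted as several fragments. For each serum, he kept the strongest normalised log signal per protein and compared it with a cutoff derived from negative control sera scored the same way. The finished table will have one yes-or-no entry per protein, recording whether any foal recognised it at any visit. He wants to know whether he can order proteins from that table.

Fragments of one protein can attract very different amounts of antibody, and the strongest may level off long before the others do. This matters when a score is used to measure change with age. A fragment that is bright from the outset, possibly at the assay's ceiling, holds the maximum steady while responses to its neighbours develop, and it never has to lose first place. That is when one checks whether fragments move together and, if a flat leader hides change, averages all their log signals.

Although these sera come from four ages, the table compares none of them. It asks only whether each protein was ever recognised. One convincingly bound fragment answers that question, and a saturated spot still lies above the cutoff. A mean could even lose a real antigen by blending its one reactive region with several silent ones.

The strongest signal is thus a sound choice, and he can follow his routine.

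1. Apply the usual spot quality checks, since dust or a printing defect could supply a false maximum.
2. Take the highest normalised log signal for each protein in each serum. A protein with only one spot keeps that value.
3. Compare the score with its control cutoff. Scoring the controls identically, as he did, allows for the extra chances that a protein with many fragments has to give a high reading through noise. The cutoff should also be strict enough for the number of sera screened.
4. Enter yes when a sample from any visit passes, and keep fragments that are bright at every visit, because they may carry the strongest real responses.
5. Note which fragments passed, so that the ordered proteins contain those regions.

He can then place the order from his table.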